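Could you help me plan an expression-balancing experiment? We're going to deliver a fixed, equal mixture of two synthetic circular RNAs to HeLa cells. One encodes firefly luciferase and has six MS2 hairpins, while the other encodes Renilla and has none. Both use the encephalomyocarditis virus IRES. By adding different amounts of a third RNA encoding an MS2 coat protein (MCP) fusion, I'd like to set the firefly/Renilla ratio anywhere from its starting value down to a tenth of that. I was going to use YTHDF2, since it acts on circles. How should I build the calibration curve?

Your tuning range depends on the repressor, so choose that by measurement before calibrating. Picking from known circle-decay factors overlooks CNOT7 and DCP1A. Tethered in cultured human cells, each reduces luciferase from a synthetic circle by over 90%, even with no tail or cap to remove. That is the depth you need. YTHDF2's roughly 40% reduction applies to plasmid-derived circles and cannot tell you where it will rank in your format.

1. Make both circles, plus a hairpin-free firefly circle, using permuted group I introns. Heat 20 µg of each in 86 µl water for 3 minutes at 65 °C, then chill. Treat with 20 U RNase R at 37 °C for 15 minutes, add 10 U for 15 minutes more, and purify.
2. Produce capped, tailed mRNAs with 5-methylcytidine and pseudouridine for CNOT7-MCP, DCP1A-MCP, YTHDF2-MCP and Flag-MCP.
3. Plate 20,000 HeLa cells per well in a 96-well plate. After 24 hours, deliver 100 ng of effector, firefly and Renilla RNA at 6:1:1, testing every fusion against each firefly version.
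4. After another 48 hours, calculate remaining output as firefly/Renilla divided by the matching Flag-MCP mean. Your lowest setting requires 0.1 or less.
5. Check that raw hairpin-free output holds steady. If it falls, cut the dose and assess toxicity. If none of the fusions represses, examine their expression and the hairpin position.
6. Dilute the strongest hairpin-dependent repressor in twofold steps, making up the difference with Flag-MCP mRNA so that total RNA stays constant. Use Flag-MCP alone for the zero point. Inactive CNOT7 (D40A) still represses, so it is unsuitable as either filler or baseline.

Plot remaining output against repressor dose, read off the doses for the ratios you want, and confirm those settings in a fresh transfection.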